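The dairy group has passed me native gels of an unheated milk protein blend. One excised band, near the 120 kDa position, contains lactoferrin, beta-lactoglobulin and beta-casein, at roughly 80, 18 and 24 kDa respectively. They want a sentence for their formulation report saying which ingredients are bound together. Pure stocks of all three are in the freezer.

Beta-casein is disordered and self-associates, so the neat total proves little. It could reach that spot unaccompanied, while complexes containing it run far higher. Charge affects migration too. I'll run each stock at several dilutions on native and SDS gels, looking for ladders that SDS collapses. Then I'll prepare the pairs and trio, verify their composition, and run them beside the blend. Any fat-globule membrane proteins would need standards spiked into the sample. Other labs' experience is uneven, so I'll check under our conditions and write "bound" only where matching migration and a pull-down agree.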